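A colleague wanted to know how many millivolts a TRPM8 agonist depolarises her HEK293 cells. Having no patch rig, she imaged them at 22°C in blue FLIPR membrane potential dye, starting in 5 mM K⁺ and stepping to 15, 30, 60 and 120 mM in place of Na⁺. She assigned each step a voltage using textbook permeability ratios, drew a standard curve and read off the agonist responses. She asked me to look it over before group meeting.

Most people would likewise reach for the Goldman-Hodgkin-Katz equation and published permeabilities. If these overstate Na⁺ and Cl⁻ permeability, however, the calculated voltages crowd together, and responses can come out at half their size despite a smooth curve.

I recommended a Nernst refit. She should divide each background-subtracted plateau, F, by the baseline, F0, and regress ln(F/F0) on ln(K/5 mM). The fit needs an intercept, should be straight, and uses only steps above 10 mM. Its slope estimates |z|, the magnitude of the dye's apparent charge, and ΔV = (25.4 mV/|z|) × ln(F/F0).

My main request was that she compare the charge with −0.7 before quoting anything. A magnitude of 1 or more suggests underestimated responses. One well below 0.6 may mean the cells depolarise less than Nernst predicts, inflating responses twofold or more, and she would need to borrow a rig to verify it. The refit can come within about 10% of voltage clamp, although evidence for that is limited. It requires K⁺ to dominate the potential, which even HEK cells do not guarantee.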